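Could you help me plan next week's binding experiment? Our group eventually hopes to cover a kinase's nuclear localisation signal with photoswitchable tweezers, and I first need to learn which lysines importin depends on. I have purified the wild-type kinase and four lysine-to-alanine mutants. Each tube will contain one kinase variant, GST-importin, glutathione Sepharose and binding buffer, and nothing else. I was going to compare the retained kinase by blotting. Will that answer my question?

Match the kinase inputs carefully, then run your pull-down as intended. A solution assay becomes necessary when added tweezers stick to the resin and disguise their own inhibition. Your tubes contain no tweezers, so that cannot happen. Give every variant the same importin loading, incubation and washes, with a GST-only control alongside. Quantify bands in the linear range, subtract the control, correct for recovered importin and compare with wild type across independent repeats. Consistently reduced retention identifies lysines that contribute to binding, provided those mutants remain soluble and folded.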